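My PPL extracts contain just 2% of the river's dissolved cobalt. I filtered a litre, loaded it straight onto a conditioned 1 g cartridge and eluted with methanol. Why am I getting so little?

The likeliest reason is that you loaded the water without acidifying it. At river pH, most humic material is ionised and passes through PPL, taking its cobalt along. There are three causes to consider, in this order:

1. The organic matter was poorly retained. Acidify to pH 2 with trace metal grade HCl, load at about 10 mL/min and rinse with 0.01 M HCl. This typically recovers 35 to 60% of the carbon and roughly four times as much cobalt as loading at pH 8, because better retention of the ligands outweighs the release of weakly bound metal.
2. Much of the cobalt may be free, inorganic or in small hydrophilic complexes. PPL retains these poorly, so 5 to 10% can be a real result even at pH 2.
3. Elution may have been incomplete. Dry the bed, soak it in methanol for a few minutes and collect 8 to 10 mL, then a second portion separately.

To separate these, run one sample at natural pH and pH 2 alongside a blank. Measure cobalt in the feed, flow-through and both eluates, and DOC in the feed and flow-through. Better carbon retention without more cobalt points to hydrophilic or acid-labile forms, while cobalt in the second eluate means incomplete elution.

If you need intact complexes, stay at natural pH and pool several cartridges. If you want total cobalt, measure the acidified filtrate directly or concentrate it on chelating resin after UV digestion, since the resin misses strongly complexed cobalt.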